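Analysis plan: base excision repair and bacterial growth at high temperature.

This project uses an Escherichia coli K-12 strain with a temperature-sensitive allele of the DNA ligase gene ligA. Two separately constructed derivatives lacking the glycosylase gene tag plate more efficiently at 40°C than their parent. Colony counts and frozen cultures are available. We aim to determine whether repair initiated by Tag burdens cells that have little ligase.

We will measure LigA before interpreting any counts. Wild type, parent and both counted derivatives will be grown cool, held at 40°C until parental LigA is depleted, and immunoblotted with a loading control. Matching derivatives cannot establish causation, because poor growth may select ligase-restoring suppressors in each.

Any derivative with LigA restored relative to the parent will be reported that way and excluded from conclusions about ligase shortage. Complementation, sequencing and transduction into a fresh background will test the cause. These tests also apply if LigA stays low or proves stable, since blots miss changes in activity.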